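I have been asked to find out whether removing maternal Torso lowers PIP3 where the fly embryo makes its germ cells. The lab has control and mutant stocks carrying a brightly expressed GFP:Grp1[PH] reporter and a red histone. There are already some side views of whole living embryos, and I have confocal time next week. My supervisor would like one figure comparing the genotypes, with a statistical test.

A quick pole-to-trunk measurement could tell me that the mutants have as much PIP3 as controls, or more, when their buds really have less. At high expression this reporter can remain enriched at both poles without Torso, and even spread. It may bind other phosphoinositides when PIP3 runs low, though that is untested, and folded membrane or Torso-independent PIP3 could contribute. I will set the side views aside.

I could also miss the decrease by choosing the wrong moment. Germ cell-less already degrades Torso in normal buds, so there is little signal to lose. A gap visible at cycle 10 metaphase may be absent a couple of minutes earlier. I am committing to metaphase as my test point now.

1. I will glue embryos posterior end down and use the 60× oil objective, taking 20 µm stacks from the coverslip in 1 µm steps every 30 seconds.
2. I will use the histone channel to set cycle 10 metaphase as zero, keeping the preceding 300 seconds.
3. I will segment each bud and nucleus in 3D. Cytoplasm is the eroded bud minus the nucleus. Membrane is the dilated bud minus the eroded bud, with radii that cover the rim.
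4. I will keep membrane pixels above 105% of mean perinuclear cytoplasm, then divide mean raw membrane intensity by mean raw cytoplasmic intensity.
5. I will average buds within each embryo and frame, plot the full curves, and compare embryos at metaphase by Mann–Whitney.

I need gcl mutants as a high control and true wild type as the baseline, since gcl heterozygotes run high. I will also process a general membrane marker, where a matching change would suggest geometry, and vary the cutoff, which can inflate weak ratios.

The support for this timing is thin, so I should recheck it with weaker expression. My ratios will be relative readouts that may still include nonspecific binding.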